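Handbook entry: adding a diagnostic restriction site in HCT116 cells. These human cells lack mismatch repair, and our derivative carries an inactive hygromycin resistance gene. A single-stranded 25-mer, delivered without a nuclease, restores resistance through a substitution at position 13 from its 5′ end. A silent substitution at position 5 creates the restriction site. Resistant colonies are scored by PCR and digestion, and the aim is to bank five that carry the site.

1. Order position 13 as a locked nucleic acid and position 5 as ordinary DNA. Selection guarantees only the central change.
2. **Make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving the rest phosphodiester.** An endonuclease apparently removes the 5′ arm after annealing, so without protection most colonies lack the site.
3. Check the placement before ordering. Terminal protection cannot stop an internal cut, and a block further inward leaves vulnerable bonds beside the mutation.
4. Pilot protected and unprotected oligos together. Plate generously, since the extra mismatch lowers yield.
5. Multiply resistant colonies per cell by p, the fraction carrying both changes, and use the oligo with the higher product. Measure p yourself, because the evidence comes from one position in one mouse reporter.
6. Pick n colonies so that Binomial(n, p) reaches five with 95% probability. Ten suffice if p is at least 0.7. Confirm by sequencing and keep spares.

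Do not extend this protocol to repair-proficient lines, which usually remove both changes.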